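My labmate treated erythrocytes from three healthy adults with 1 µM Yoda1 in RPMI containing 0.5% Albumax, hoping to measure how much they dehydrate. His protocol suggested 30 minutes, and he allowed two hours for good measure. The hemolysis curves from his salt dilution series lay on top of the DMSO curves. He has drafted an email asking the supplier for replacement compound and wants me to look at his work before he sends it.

Extend the incubation to include 6- and 24-hour samples before blaming the compound. In RPMI/Albumax, fully active Yoda1 at this concentration leaves the curves superimposed for around 3 hours, with dehydration first detectable near 6. The 30-minute figure belongs to saline containing 2 mM calcium. RPMI has about a fifth as much, which probably slows potassium loss.

He can test the vial today by giving the same dose for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. A shift toward lower tonicity clears the compound. If that fails too, he should investigate both drug and assay.

For the repeat in medium, he should keep early samples at 0.5 and 3 hours and pair every sample with that donor's DMSO control. Treated minus control midpoint tonicity, taken from sigmoid fits, will be negative if cells have dehydrated. Because the onset is not firmly established, he should confirm it with wet and dry pellet weights, corrected for trapped medium.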